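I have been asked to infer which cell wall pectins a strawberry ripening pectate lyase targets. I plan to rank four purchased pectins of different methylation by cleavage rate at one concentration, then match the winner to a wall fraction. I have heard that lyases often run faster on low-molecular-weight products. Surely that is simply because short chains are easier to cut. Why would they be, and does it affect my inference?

Smaller products can react faster, sometimes overriding methylation. Chain length is probably responsible, but I was too quick to assume so, since methyl group placement might also differ between products. Concentration matters too: when Km varies much more than Vmax, plentiful substrate can erase a preference. My winner could therefore point to the wrong wall fraction.

I will characterize about fifteen pectins, regress activity on size, methylation and composition, and run rate curves on large pectins near 0, 55 and 80% methylation. I will propose a wall target only if both analyses agree.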